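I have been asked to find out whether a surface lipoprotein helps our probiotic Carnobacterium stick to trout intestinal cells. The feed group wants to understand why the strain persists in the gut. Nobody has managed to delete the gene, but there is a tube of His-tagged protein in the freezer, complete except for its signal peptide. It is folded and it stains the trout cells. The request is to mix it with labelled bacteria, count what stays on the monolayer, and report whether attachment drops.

I should compete with a piece of this protein that binds trout cells but cannot bind bacteria, and run the freezer stock beside it. A protein from the bacterial surface may settle back onto that surface. If it also holds a trout cell, it becomes a tether, and attachment can rise tenfold or more. That would bury the drop I am looking for, and raising the dose could make it worse. Folding and cell staining tell me nothing about this risk.

So my first job is flow cytometry of the tagged protein on intact Carnobacterium and, separately, on trout cells, each with an antibody-only control. If the bacteria stay at background, I can use the stock as it is.

If both stain, I will locate the ligand-binding domain in a predicted structure and express it alone, starting by removing the N-terminal region. Losing the signal peptide need not have been enough. Then I will repeat both stains and move the boundaries until cell binding remains and bacterial binding is at background. I cannot settle for faint binding, since that can still tether.

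Next I will compare fragment, whole protein and an irrelevant protein at 0.1, 1 and 10 µg/ml, added with the bacteria for an hour. I will go higher if the fragment has not saturated the cells. R is bacteria per cell divided by the irrelevant-protein value, and percent inhibition is 100 × (1 − R). If heparan sulfate looks a likely receptor, heparin should lower both ordinary attachment and any increase.

R above one for the whole protein and below one for the fragment would support tethering and a role in attachment. Paralogs might use the same sites, so deletion and complementation remain worth pursuing. If a saturating, verified fragment does nothing, other adhesins may suffice, and I will try a second cell line.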